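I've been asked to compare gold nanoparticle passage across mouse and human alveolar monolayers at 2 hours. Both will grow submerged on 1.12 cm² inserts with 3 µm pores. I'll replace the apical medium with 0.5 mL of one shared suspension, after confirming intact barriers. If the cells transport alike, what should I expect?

An early ranking of two lines could reward some unrelated difference between them. In super-resolution microscopy, a scarce protein can seem less colocalised with its neighbour, probably just because its signal is noisier.

The candidate here is liquid depth, but it has to differ between lines to mislead me. In air, lines build their own layers, sometimes severalfold apart, and the deeper one probably delays crossing through dilution and distance.

My cultures, though, both get 0.5 mL over 1.12 cm². That is about 4.5 mm, set by my pipette, with identical starting concentrations. I expect similar basal gold if the cells transport alike. I'll dose and sample at 2 hours as planned, with no spare inserts for measuring depth.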